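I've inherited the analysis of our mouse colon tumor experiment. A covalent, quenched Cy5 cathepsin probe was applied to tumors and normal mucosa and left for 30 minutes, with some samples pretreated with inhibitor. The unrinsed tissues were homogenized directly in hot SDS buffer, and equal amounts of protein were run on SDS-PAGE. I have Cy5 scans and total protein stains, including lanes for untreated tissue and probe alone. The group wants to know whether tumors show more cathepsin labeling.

These samples went through a gel before anyone measured their fluorescence. That decides how I should treat leftover probe. If I were imaging the unrinsed tissue itself, intact and activated probe would occupy the same pixels, and the intact probe's glow could pass for activation. I would then measure its spectrum on skin and, if it was distinct, unmix it separately.

Here, electrophoresis has already done the separating. Reacted probe is covalently attached to cathepsins and travels with them, at roughly 20 to 40 kDa. Unreacted probe is much smaller and runs near the front. It contributes nothing appreciable to the enzyme bands, so ordinary densitometry in one channel is the right analysis.

First, I'll open the raw scans and confirm that the settings match and the bands are not saturated. I'll locate the cathepsin region from the ladder and the free probe from its own lane.

Second, I'll draw equally sized boxes around the cathepsin bands in every lane, leaving out the front. I'll integrate the Cy5 intensity and subtract local background from a nearby empty area of the same size.

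Third, I'll divide each result by that lane's total protein signal to correct for loading. My measure is therefore (band intensity − background) / total protein.

Fourth, I'll read the controls. Untreated tissue should have no appreciable fluorescence at those positions, and inhibitor pretreatment should weaken any band I attribute to cathepsin activity.

Fifth, I'll calculate the ratio of tumor to normal mucosa for each mouse, using lanes from the same gel. I'll average any technical repeats and summarize the log ratios with a confidence interval, treating the mouse as the replicate.

I'll report the result as relative cathepsin labeling after 30 minutes and show the full scans alongside it. The files I already have are sufficient.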